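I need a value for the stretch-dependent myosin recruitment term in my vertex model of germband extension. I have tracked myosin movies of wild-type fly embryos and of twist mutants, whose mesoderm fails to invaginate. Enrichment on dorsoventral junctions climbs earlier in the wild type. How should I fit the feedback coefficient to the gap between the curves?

First replace those curves with each cell's unprojected amplitude. Invagination can rotate bright junctions towards the dorsoventral axis, and your coefficient would absorb that rotation as recruitment.

Fit junction intensity against angle as I(θ) = m + a·cos2θ + b·sin2θ, taking A = √(a² + b²) per cell before averaging. Fit your coefficient to A and dA/dt, with embryos as replicates and zero as an allowed value. Test the model's junction orientations separately. Evidence for such feedback varies between labs, so check whether your own confidence interval excludes zero.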